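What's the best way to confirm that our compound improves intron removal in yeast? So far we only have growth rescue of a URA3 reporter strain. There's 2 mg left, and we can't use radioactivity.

Measure spliced and unspliced reporter RNA directly by RT-qPCR. It needs no radioactivity and very little compound.

1. Grow the strain with uracil, so rescue doesn't bias the comparison. Treat 2 mL mid-log cultures with vehicle or compound at about one-third, one and three times the rescuing concentration, in biological triplicate. At 50 µM and a molecular weight of 400, each culture uses just 40 µg.
2. Harvest after one to two hours, extract RNA, treat with DNase and reverse transcribe with random primers. Include no-RT controls.
3. Use separate primer pairs for the spliced junction, an intron-exon boundary and total reporter, plus a reference such as ALG9. Check their efficiencies, and make sure they don't detect a residual chromosomal ura3 transcript.
4. Look for a dose-dependent rise in the spliced fraction. If both forms rise equally, suspect transcription or RNA stability instead.
5. Run endpoint RT-PCR across the intron and sequence the spliced band to confirm the correct junction. Growth can need less spliced RNA than a gel detects, so even rescued cells may show no band. If so, rely on qPCR or try a moderately better-spliced reporter, even one that grows without compound, before doubting the rescue.

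Treat an intronless reporter in parallel, since it should not respond. If the intron is spliceosomal, repeat in a upf1 deletion to exclude effects on precursor decay. If it is self-splicing, an in vitro assay with fluorescent RNA can test direct action.

Pilot the primers on untreated cells before spending any compound, with an efficiently spliced reporter as a detection control, and freeze single-use stock aliquots.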